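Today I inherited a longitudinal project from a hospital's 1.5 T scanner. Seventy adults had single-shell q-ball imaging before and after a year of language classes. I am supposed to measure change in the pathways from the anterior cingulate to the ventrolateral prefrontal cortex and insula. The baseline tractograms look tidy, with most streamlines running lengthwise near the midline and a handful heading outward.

That handful bothers me. On this scanner too, outward fibers must traverse the cingulum, forceps minor and anterior thalamic radiation, which can overwhelm their signal. Scanning twice just repeats the bias, and subtracting two nearly empty measurements tells me little.

If the crossing voxels prove mainly anterior–posterior, I'll rebalance them. I need a white matter mask of that area, good spatial and angular alignment, and a few hundred directions common to all scans. For each voxel and direction, I'll take the standard deviation over different people at baseline, rather than over visits. Dividing each scan's native amplitudes by those values, within the mask only, should give faint but dependable orientations a chance. Both visits get the same divisors and the original tracking parameters.

I can't assume this transfers to my design, and nobody should assume it for multi-tissue deconvolution either. I'll look for a shift toward medial–lateral probability, tracer-consistent paths, selective gains in my targets and agreement between cohort halves. Then I'll report change from both the raw and the rebalanced data.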